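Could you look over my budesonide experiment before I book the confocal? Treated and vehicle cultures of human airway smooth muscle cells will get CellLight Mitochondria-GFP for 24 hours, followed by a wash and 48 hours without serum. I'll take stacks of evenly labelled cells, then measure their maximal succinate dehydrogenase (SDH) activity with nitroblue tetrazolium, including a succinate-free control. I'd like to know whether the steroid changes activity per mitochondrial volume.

Go ahead as planned. Same-cell measurements go wrong in these cells after routine MitoTracker Green loading (200 nM, 15 minutes), which depresses maximal SDH activity despite washing and an artificial electron carrier. Your label is matrix-targeted GFP, which has no detectable effect on their activity. Both groups carry it, so its higher volume readings relative to MitoTracker Red won't enter the comparison.

Divide mitochondrial volume by cell volume, then divide each cell's linear SDH rate by that fraction. Compare budesonide with vehicle across your independent cultures.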